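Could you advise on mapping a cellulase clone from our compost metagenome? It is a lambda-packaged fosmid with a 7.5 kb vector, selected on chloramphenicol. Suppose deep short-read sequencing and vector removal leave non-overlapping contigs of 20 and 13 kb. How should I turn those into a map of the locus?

You are taking one object to hold one unit. When joined units go unresolved, each seems bigger than it is. At overexcitable fly synapses, a spontaneous signal credited to one transmitter packet probably contains several. Here the object is your clone and the unit an insert, so your map could make neighbours of unrelated genes.

The circle may run vector, insert, vector, insert. Short reads collapse the identical backbones, and vector removal hides the evidence. Your normal 33 kb doesn't exclude this, since two backbones make 48 kb, which lambda packages. Restreak, then assemble long reads with vector retained, requiring reads across each whole backbone into unique sequence on both sides. Confirm by digestion. If vector separates the contigs, draw two maps and assign their origins independently.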